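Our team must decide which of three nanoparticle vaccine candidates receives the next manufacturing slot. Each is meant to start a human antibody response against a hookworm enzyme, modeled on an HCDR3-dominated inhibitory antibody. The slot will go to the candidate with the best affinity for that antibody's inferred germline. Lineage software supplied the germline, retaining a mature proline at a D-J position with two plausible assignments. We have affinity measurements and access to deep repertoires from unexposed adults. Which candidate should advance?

First replace the software's call with the residue that unexposed people most often carry there, because the ranking is only as relevant as the antibody used to measure it.

Priming acts on recipients' naive cells. Those cells arise from independent recombinations, each with its own trimming and added bases, so the position has a distribution of residues. The donor's ancestor was one draw from that distribution. A single construct matches the most precursors at that site when it carries the mode, which need not be proline or the D-encoded alternative.

To estimate the mode, retrieve long HCDR3s matching the reverted D-through-J pattern, starting with the antibody's length. Keep the spacing, anchor the end, ignore the V-D junction, and let the doubtful position vary. Expansion copies a draw without adding a new one, so count clonotypes once per donor. For each amino acid, frequency equals its count divided by all matches.

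Confirm that the top residue survives removing any donor, then rerank using that construct, even if all three candidates fail. Binding one construct does not establish human priming, so test the leader against assorted natural junctions before committing.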